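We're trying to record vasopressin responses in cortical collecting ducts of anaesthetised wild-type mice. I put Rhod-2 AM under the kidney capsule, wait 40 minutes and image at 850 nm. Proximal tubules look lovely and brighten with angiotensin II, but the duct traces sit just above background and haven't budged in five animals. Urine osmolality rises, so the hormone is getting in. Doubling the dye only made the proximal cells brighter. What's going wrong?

Most likely the ducts aren't loading. Rhod-2 AM under the capsule loads proximal tubules but barely labels collecting ducts, probably because it doesn't reach them, so extra dye or export blockers such as sulfinpyrazone are unlikely to help.

1. Load by micropuncture. Slowly infuse fresh dye, starting at about 100 to 200 µM with 0.02% Pluronic, into a superficial distal tubule or the adjacent interstitium. Use several sites and wait about 30 minutes. Expect patchy loading, and pilot the dose.
2. Test loading. Duct cytoplasm should be clearly brighter than in uninjected regions. At the end of a session, apply ionomycin locally, around 5 to 10 µM in calcium-containing saline. If proximal cells brighten and ducts don't, the ducts probably lack usable dye. Confirm their identity with Dolichos lectin or aquaporin-2 staining.
3. If loading is adequate, check the stimulus. Urine concentration reflects V2 receptors and cAMP, so it doesn't prove that calcium rose. Anaesthesia and surgery also raise endogenous vasopressin, which may blunt your response. Hydrate the mice, use local ATP as a positive control, and measure individual cells at 1 Hz or faster, because averaging hides asynchronous spikes. Loaded cells can spike spontaneously, so record a baseline as long as your response window and compare with vehicle.

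The most dependable fix is GCaMP6 expressed with Aqp2-Cre for principal cells, or Hoxb7-Cre for the whole duct, imaged at about 920 to 940 nm. If you must stay with wild types and micropuncture is impractical, load microdissected ducts with Fura-2 or Fluo-4. Don't count these five animals as non-responders.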